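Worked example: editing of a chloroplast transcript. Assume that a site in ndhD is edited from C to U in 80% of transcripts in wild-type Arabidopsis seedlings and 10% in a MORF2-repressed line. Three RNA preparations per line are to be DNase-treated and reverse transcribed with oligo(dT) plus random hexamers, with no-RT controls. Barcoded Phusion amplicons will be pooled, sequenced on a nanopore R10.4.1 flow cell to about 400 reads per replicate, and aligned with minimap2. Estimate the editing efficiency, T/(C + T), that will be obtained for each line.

An edited transcript is read as T and an unedited one as C, so T/(C + T) should track the edited fraction. Random hexamers capture chloroplast RNA without needing a poly(A) tail, while DNase treatment and the no-RT controls guard against plastid DNA adding unedited C reads. The two templates differ by one base at the site and should amplify almost equally.

Could nanopore counting inflate editing enough to hide the defect? For 10% to resemble 80%, nearly four fifths of the unedited molecules would have to be miscalled as T. Substitution errors with R10.4.1 are roughly one or two per cent, and Phusion adds far fewer. With a 2% error in each direction, wild type would read 0.80 × 0.98 + 0.20 × 0.02, or about 79%. The repressed line would read 0.10 × 0.98 + 0.90 × 0.02, or about 12%. Such shifts are negligible beside a 70-point difference.

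Sampling error is also small. At 400 reads, the binomial standard error is 2 percentage points for wild type and 1.5 for the repressed line, falling to about 1.2 and 0.9 for the mean of three replicates.

The measured efficiencies will be about 80% in wild type (roughly 320 T reads out of 400) and about 10% in the repressed line (roughly 40 out of 400), each within a few points, leaving the severe editing defect obvious.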